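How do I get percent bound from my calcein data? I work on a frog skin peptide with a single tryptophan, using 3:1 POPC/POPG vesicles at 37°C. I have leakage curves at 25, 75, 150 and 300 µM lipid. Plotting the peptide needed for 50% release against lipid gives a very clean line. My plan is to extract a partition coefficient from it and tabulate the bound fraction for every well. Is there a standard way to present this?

Measure free peptide from tryptophan spectra and build the table from that. Your line gives an apparent coefficient however clean it looks, possibly because leakage also reflects insertion and defect formation. It can run several times higher than the spectroscopic one and inflate your percentages. This has not been established across peptides, so compare the two for yours.

Make calcein-free samples covering your wells' peptide (P) and lipid (L) concentrations before any dilution, with identical buffer, temperature and incubation. Excite at 280 nm, stir, collect whole spectra and subtract vesicle-only backgrounds.

Fit peptide alone, at known concentration C, to a log-normal band of amplitude A₀. Fit each mixture to two log-normal bands, locking the free one's position and width and letting the bound one float. If the free amplitude is A, then free peptide is F = CA/A₀ and percent bound is 100(P − F)/P. A buried tryptophan should put the second band around 330–335 nm.

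Interpolate for wells you skipped. One coefficient may not cover the plate, because it can change non-monotonically with both P and L.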